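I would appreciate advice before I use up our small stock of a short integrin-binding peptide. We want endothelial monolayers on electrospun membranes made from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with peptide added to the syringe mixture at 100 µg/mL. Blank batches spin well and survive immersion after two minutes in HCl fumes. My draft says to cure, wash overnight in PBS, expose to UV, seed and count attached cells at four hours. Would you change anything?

The essential change is to replace that first PBS wash with 1 M NaOH. Your blanks show that the fibers survive immersion, but a blended peptide remains free to diffuse out after curing. Washing first would cost you essentially all its benefit, with no visible damage to warn you. Base treatment retains it without a coupling reaction.

Work in this order.

1. Cure soon after spinning, and hold the membranes dry under vacuum.
2. Transfer them, unrinsed, into 1 M NaOH and leave them for 12 hours at room temperature. It is corrosive, so protect your eyes and skin.
3. Rinse in changes of culture medium until the pH no longer departs from that of unused medium.
4. Fit them into an eight-well plate and irradiate with UV for 12 hours.
5. Condition them in medium for 6 hours at 37 °C.
6. Add 30,000 to 100,000 cells per well in 500 µL.

Change your readout too, because roughly four in five cells will stick loosely even to bare PVA. At four hours, shake for 10 minutes at 50 rpm, then count the bound and floating fractions. Use NaOH-treated blanks to account for any effect of alkali itself. Soluble peptide at 100 µg/mL should compete with attachment, whereas scrambled peptide should not. Look for layers within two days, and settle the final loading with a concentration series.

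Verify retention with a small fluorescently labeled batch. Measure membrane and bath over 24 hours in either NaOH or water, then give the treated pieces a day in water, when little should emerge. Dyes respond to pH, so match your standards and run a dye-only alkali control.

Finally, screen membrane extracts for cytotoxicity, and quench aldehydes only after the base if necessary. Support for this procedure is limited to one formulation and one NaOH strength, so extend the retention check if you culture for weeks.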